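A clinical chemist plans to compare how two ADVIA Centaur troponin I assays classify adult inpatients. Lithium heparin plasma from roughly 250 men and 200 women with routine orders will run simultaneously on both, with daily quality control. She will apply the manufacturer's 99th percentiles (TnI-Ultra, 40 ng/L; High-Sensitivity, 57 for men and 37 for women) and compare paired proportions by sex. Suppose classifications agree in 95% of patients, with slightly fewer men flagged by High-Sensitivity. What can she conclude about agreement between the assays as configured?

My first thought is that a 99th percentile depends on who was in the reference population, so independently derived cutoffs could flag a different share of these inpatients. That would matter if she wanted the true prevalence of myocardial injury or the best threshold. But she is comparing the assays with the manufacturer's cutoffs, which are part of the configurations being tested. Other cutoffs would answer another question, so this does not undermine her result.

I also wonder whether the overall figure could hide a meaningful difference in one sex. Five percent of 450 is about 22 or 23 discordant patients. Even if all were men, agreement among men would be about 91%, and her paired tables by sex will expose any such concentration. Slightly fewer flagged men is the direction I would expect when their threshold rises from 40 to 57 ng/L, while the women's barely changes, although calibration differences could also contribute. Running the same plasma simultaneously removes sampling time as an explanation.

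I think she can conclude that, as configured, the assays classify these inpatients very similarly, with 95% agreement and a rough confidence interval of 93–97%. High-Sensitivity flags slightly fewer men, consistent with its higher male cutoff, and the discordant pairs will show whether that shift exceeds chance. I would report positive and negative agreement by sex alongside the total. The result does not make the numerical concentrations interchangeable or establish which assay is clinically right when they disagree.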